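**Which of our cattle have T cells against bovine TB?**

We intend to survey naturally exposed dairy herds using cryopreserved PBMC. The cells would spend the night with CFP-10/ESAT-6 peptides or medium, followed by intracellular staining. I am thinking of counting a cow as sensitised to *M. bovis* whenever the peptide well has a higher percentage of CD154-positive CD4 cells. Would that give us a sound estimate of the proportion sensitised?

A quick tally would count every positive difference as sensitisation before you know whether it distinguishes your animals. In thawed PBMC from South African adolescents, stimulated overnight with these peptides, subtraction leaves CD154 in over half of future converters whose interferon-gamma release assay (IGRA) is still negative. Conversion significantly raises IFN-γ, TNF and IL-2, but not CD154. Whether cattle share this pattern is an open question, and even human results vary by laboratory, so treat the following as your starting point.

Add antibodies validated for those three bovine cytokines, and count CD4 cells that express one or more. Analyse each cow's positive and total cell counts from both wells with MIMOSA, a Bayesian model for such paired data. Accept a response when the false discovery rate is 1% or lower and the peptide frequency reaches three times that in medium.

Then take IGRA-negative and IGRA-positive cattle from your herds and score both readouts, by simple subtraction and by this rule. Adopt CD154 only with a scoring method that separates those groups. Until then, estimate the proportion from cytokines.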